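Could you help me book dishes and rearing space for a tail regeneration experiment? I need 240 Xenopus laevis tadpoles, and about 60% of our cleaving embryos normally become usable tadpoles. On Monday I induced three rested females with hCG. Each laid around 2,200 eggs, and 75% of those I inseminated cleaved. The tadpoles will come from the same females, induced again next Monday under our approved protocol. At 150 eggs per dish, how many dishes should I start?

Start at least six dishes. Your 240 tadpoles require 240 / 0.60 = 400 cleaving embryos. Females re-induced after seven days lay about as many eggs as before, but those eggs may fertilise less well, so budget for 0.65 × 75%, or about 49% cleavage. That means inseminating roughly 820 eggs. Using Monday's rate would suggest four dishes, which could leave you with only about 175 tadpoles. The cleavage drop is less firmly established than the steady egg supply, so score cleavage early and fertilise more if needed before settling your rearing space.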